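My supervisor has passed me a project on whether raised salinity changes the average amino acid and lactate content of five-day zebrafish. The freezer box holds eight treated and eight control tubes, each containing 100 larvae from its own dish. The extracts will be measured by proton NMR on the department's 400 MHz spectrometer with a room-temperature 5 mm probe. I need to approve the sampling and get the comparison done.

Do I have any reason to object to 100 per tube? I would if these were headed for untargeted work on a sensitive LC-Q-TOF. There, one larva can match ten for filtered features, so combining animals may sacrifice individual phenotypes for no gain.

But I'm using NMR with an ordinary probe, which is orders of magnitude less sensitive. A lone larva would give me mostly noise. More tissue really does buy measurable peaks here, and pools suit a question about averages. The sampling stands.

Labs differ on how much material is enough, so I'll run one tube first and check that my peaks are well clear of the noise. Then I'll extract the rest identically, dry them and redissolve in deuterated buffer with a concentration standard. I'll acquire in random order, integrate the resolved peaks and express amounts per larva.

Each dish is a replicate, giving eight per group. I'll use Welch's tests, correct for multiple comparisons and report mean differences with confidence intervals.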